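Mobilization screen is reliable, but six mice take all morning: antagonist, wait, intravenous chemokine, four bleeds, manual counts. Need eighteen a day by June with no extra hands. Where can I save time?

The biggest savings are fewer bleeds and automated counting. With those and staggered dosing, eighteen a day is realistic.

1. Cut to one or two bleeds. Check whether the peak sample alone ranks your existing results the same way as the full curve. If so, use that against vehicle controls and save time courses for hits. Any baselines can be taken a few days earlier.

2. Stop counting by hand. A veterinary hematology analyzer takes a minute or two per sample. Otherwise, stain 20 µl of EDTA blood for CD45, CD11b and Ly6G, lyse and fix without washing, and add counting beads. This is the better choice if you have a plate loader, or if immature neutrophils confuse the analyzer.

3. Stagger the mice in three blocks of six. For example, with a 60 minute antagonist wait and a bleed 30 minutes after chemokine, space mice five minutes apart. Give antagonist at 0 to 25 minutes, chemokine at 60 to 85, and bleed at 90 to 115. Start the next blocks at 120 and 240 minutes and you finish in six hours, with gaps for staining. Keep your validated intervals, and spread treatments and controls across blocks because neutrophil counts change through the day.

4. Move preparation to the day before. Weigh and mark mice, label tubes, print the timetable and have single-use aliquots ready. A second restrainer and a controlled tail warmer also cut handling time.

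5. Consider shortening the wait or giving the chemokine subcutaneously. Both change the kinetics and need revalidation, so try them only if the other steps fall short. If you use AMD3100 followed by intravenous CXCL1, keep at least 20 minutes between them, because doses tolerated apart can rapidly kill mice when given together. That may not hold in every lab, so check any new interval in a few closely watched mice.

Before switching, run six mice with old and new counts on the same blood, then try twelve before going to eighteen. Leave a spare slot between blocks so one difficult vein doesn't make every later bleed late, and record actual times.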